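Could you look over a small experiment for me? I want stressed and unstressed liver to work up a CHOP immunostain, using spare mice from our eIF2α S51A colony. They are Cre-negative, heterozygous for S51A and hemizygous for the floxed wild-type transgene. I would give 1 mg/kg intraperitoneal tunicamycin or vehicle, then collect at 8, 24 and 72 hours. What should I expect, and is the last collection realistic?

A quick verdict based on the colony's name would wrongly write off your 72-hour samples. The transgene carriers that suffer extensive hepatocyte death and die within three days of this dose are S51A homozygotes, whose only wild-type eIF2α comes from the transgene. Yours are heterozygotes, so they have an endogenous wild-type allele. Expect most to survive to your last collection.

They will still be stressed. Expect some weight loss and a pale, fatty liver. Nuclear CHOP should be evident in the early samples and scarce after vehicle, and it may have faded by 72 hours.

Confirm genotypes as you normally would, then randomize littermates to drug or vehicle at each time, balancing sex and age. Weigh and inspect the mice at least daily, with your usual humane endpoints. Fix the same lobe for the same length of time, and stain treated and vehicle sections together, including a section without primary antibody.

Go ahead with these mice, at the planned dose and all three collection times.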